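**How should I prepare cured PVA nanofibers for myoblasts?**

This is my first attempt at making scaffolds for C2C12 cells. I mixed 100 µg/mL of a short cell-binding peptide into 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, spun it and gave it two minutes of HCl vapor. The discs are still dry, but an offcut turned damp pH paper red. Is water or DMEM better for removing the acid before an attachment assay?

Neither should come first. Both let the peptide wash out, leaving your myoblasts with what amounts to plain PVA. Drop the discs, still dry, into 1 M NaOH and allow 12 hours at room temperature. Wear goggles and gloves. This holds the peptide in place with no extra coupling chemistry, although nobody knows the mechanism. Then rinse in DMEM until its pH stops shifting from that of fresh medium.

To check the benefit, compare against NaOH-treated discs without peptide, shaking at 50 rpm for 10 minutes a few hours after seeding.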